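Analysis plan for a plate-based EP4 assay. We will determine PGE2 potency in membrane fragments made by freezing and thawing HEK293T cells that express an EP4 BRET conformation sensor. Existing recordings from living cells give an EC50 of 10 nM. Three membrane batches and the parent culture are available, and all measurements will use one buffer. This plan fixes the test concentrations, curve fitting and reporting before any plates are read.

The natural first choice would be a series centred on 10 nM and ending near 100 nM, on the grounds that a conformation sensor reports receptor activation without amplification. We will go much higher, because prostanoid receptors often lose affinity when cells are fragmented. The cause is unknown, and sharing a buffer does not prevent it. Our planning value is 100 to 300 nM, or 10 to 30 times the cellular EC50. A 100 nM dose could therefore produce only a quarter of the maximum.

1. The default series will be 3, 10, 30, 100, 300, 1,000, 3,000 and 10,000 nM, subject to solubility and with vehicle held constant. This covers an unchanged receptor and reaches about 97% of maximum if the EC50 rises 30-fold.
2. Before the main run, pilot wells will receive 100 nM followed by a saturating addition. The ratio of the baseline-subtracted responses, f, gives EC50 = 100 nM × (1 − f)/f for a Hill slope of one. We will adjust the series around that estimate.
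3. Living cells will accompany every batch. Evidence for the loss is limited and varies among laboratories, so our conclusions will rest on these paired measurements.
4. Raw BRET baselines and amplitudes will be reviewed first. Barely responsive batches will be investigated without assigning an EC50, since the sensor could already be active.
5. Curves will be normalized and fitted with a logistic model only after saturation is confirmed in each preparation. Those still rising will be repeated with higher doses where possible.
6. Any potency difference will be followed up with antagonist Schild plots in both preparations, as a separate check on affinity.
7. We will report each EC50 with its preparation, together with the membrane-to-cell ratio and its confidence interval.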